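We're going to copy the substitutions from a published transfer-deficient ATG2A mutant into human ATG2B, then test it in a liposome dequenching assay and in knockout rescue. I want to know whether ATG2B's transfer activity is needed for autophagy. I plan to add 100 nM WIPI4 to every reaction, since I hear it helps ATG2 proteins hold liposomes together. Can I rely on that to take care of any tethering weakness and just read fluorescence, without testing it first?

No. WIPI4 improves tethering and transfer by wild-type ATG2A, but it has not been established that it restores tethering in these mutants. At the bench, transfer-deficient ATG2A mutants tend to tether poorly in vitro, which is reason to check your ATG2B version without assuming either outcome. Poor tethering can itself give low fluorescence, and a protein with both defects would leave failed rescue unexplained, even with normal expression and localisation.

Start without WIPI4. Set up wild-type ATG2B and the mutant at several concentrations near 250 nM, alongside wells with no protein. Add wells containing each protein but no liposomes, so that you can spot aggregation.

For the reaction, use 25 mM HEPES pH 7.5, 300 mM NaCl and 1 mM TCEP, with 25 µg/mL of each kind of 100 nm liposome. Your donors should be 66% DOPC, 30% DOPE and 2% each of NBD-DOPE and rhodamine-DOPE. Your acceptors should be 60% DOPC, 15% each of DOPS and DOPE, and 5% each of PI3P and DGS-NTA.

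Read every well in two ways over 90 minutes at room temperature. Absorbance at 405 nm reports tethering, and fluorescence at 485/535 nm reports transfer. Then add 0.5% DDM and wait 50 minutes to read the maximum. Transfer equals (F − initial F) / maximum F.

If the mutant transfers normally, drop the description "transfer-deficient" for these conditions. If both signals are down, examine the quality of the preparation. That is the point at which to try your 100 nM WIPI4, or His-tagged LC3B, repeating both readings for mutant and wild type.

Should tethering remain weak, report that a tethering defect cannot be ruled out as the reason for failed rescue. Should it match wild type while transfer is lost, confirm normal expression and localisation, and take failed rescue as support for a transfer requirement.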